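An eyelid closure threshold is meant to pick out a mouse's learned blinks so that they can be timed. A low threshold also admits small, random twitches. These make up more of a weak learner's record, so its timing looks erratic even if its true blinks are punctual.

Likewise, psychologists score exploration by counting choices of the less valuable of two options. After the rewards swap, that option is usually the old favourite, so people with strong habits look adventurous. Both scores rise with something they weren't built to measure.

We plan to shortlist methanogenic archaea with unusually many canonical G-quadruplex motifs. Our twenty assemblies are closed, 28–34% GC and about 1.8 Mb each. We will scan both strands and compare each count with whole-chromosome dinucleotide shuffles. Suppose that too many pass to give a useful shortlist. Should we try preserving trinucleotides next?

This score also has a second input, uneven composition, and whatever has most of such an input gets singled out. Like twitches or habit, G-rich patches add to the tally, because chance motifs multiply steeply with local guanine content. Whole-chromosome shuffling erases the patches and lowers the expectation, so the shortlist could simply name the patchiest genomes. Preserving longer words does not preserve patches.

In low-GC bacteria, apparent excesses often sit in patches a kilobase or more long and vanish under a local null. In archaea this is a suspicion, so test it next.

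1. Shuffle within non-overlapping 1-kb windows, preserving dinucleotides, and rejoin them in order.
2. Scan about 1,000 such randomizations exactly as you scan the genome.
3. Excluding motifs, look for an above-average density of guanine runs within 1 kb of them, which would indicate patches.
4. Shortlist only genomes whose excess survives the local null.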